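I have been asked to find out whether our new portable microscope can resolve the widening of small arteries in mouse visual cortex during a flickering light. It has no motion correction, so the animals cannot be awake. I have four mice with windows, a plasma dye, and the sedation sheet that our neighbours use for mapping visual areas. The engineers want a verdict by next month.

A fair test needs vessels that really dilate, so the drugs come first. Mapping protocols often include chlorprothixene, which can almost eliminate evoked arteriolar dilation while leaving wide-field neuronal responses nearly normal. I could see a lovely map, record flat diameters, and wrongly blame the microscope.

I will leave that drug out entirely, since its effect may persist alongside gas. After a brief induction, I will maintain about 1% isoflurane and wait for a steady resting diameter. That should give a later but full response. Blunting is reported above about 1.5%, so wide resting vessels with weak responses would make me check the dose.

I will pick arterioles in the responsive area and use long pilot recordings to set the peak window and trial spacing. From trial averages, I will compute 100 × (peak − baseline) / baseline, noting baseline diameter, onset and peak time.

The evidence is thin, comes from auditory cortex, and is not consistent between labs. I will therefore first confirm on our established two-photon microscope that flicker produces dilation well beyond the fluctuations in blank trials.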